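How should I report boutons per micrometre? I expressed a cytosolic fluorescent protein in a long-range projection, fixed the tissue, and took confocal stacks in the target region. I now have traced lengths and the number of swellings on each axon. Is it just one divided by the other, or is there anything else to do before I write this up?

Best answer: First check your own axons by correlated electron microscopy, scoring the shafts too. Some swellings contain no synapse, and some synapses produce no swelling, so simple division can err in either direction. Bouton density is (swellings/length) × p/s, where p is the proportion of swellings bearing synapses and s is the proportion of presynaptic sites your imaging caught.

Findings differ across preparations, from about a third of swellings being non-synaptic to very few, so assume no standard multiplier. Without calibration, report "varicosity density" with a sensitivity range, stating your assumed p and s.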